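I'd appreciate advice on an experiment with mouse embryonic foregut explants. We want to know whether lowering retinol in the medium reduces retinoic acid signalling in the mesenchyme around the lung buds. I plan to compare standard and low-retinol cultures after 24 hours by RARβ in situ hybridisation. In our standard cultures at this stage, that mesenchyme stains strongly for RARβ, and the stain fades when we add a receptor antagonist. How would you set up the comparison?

Go ahead with RARβ. A target gene can mislead when its only credential is staining in some other tissue. That happens in the late chick tailbud, where RARβ is weak despite active signalling and Crabp2 serves better. Your stain is present in the very mesenchyme you will score, at the right stage, and it falls when the receptors are blocked. Its local sensitivity is therefore established, and you have no need to screen other targets.

1. Match embryos by somite number and spread each litter across the two media.
2. Include your usual antagonist condition as a reference for reduced signalling, keeping the solvent equal throughout.
3. Protect the media from light, since retinol degrades readily.
4. Fix, hybridise and develop all groups together, stopping before the standard cultures saturate.
5. Grade the mesenchyme in equivalent sections with the labels concealed, and repeat with independent litters.

Consistently paler staining in healthy low-retinol explants would support reduced signalling. Report it as a qualitative change, because colour intensity does not give a retinoic acid concentration.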